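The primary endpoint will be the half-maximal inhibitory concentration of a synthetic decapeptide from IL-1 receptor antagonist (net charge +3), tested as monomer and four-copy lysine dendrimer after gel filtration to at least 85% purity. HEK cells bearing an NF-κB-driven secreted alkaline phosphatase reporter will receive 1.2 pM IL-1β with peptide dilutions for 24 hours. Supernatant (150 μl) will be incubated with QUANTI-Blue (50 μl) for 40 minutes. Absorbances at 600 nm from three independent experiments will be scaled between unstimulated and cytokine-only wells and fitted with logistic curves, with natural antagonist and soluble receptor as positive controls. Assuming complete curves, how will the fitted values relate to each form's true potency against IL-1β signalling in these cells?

A reporter cell meets peptide and a low dose of IL-1β, then spends 24 hours secreting phosphatase in proportion to its accumulated signalling. If cationic peptide or an impurity injured it, secretion would fall and mimic blockade. However, membrane damage generally needs substantial hydrophobicity as well as charge, and a +3 decapeptide is a poor candidate. The dendrimer, at roughly +12, is more plausible at high doses, but it would have to disable a large share of cells near the midpoint to explain the curve. Gel filtration removes most small synthesis reagents, and direct phosphatase inhibition is unlikely.

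The peptide also spends those hours among proteases, which may shorten the monomer's life more than the dendrimer's. That could contribute to a dendrimer advantage, but it is part of potency in this culture. Likewise, 85% purity alone shifts concentrations by only about 15%.

I'd expect the fitted values to be fair estimates of each form's functional potency at 1.2 pM IL-1β over 24 hours, although they are not binding constants. State whether dendrimer concentrations are per molecule or per copy, since these differ fourfold. A TNF-stimulated well at the top doses would cheaply confirm specificity.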